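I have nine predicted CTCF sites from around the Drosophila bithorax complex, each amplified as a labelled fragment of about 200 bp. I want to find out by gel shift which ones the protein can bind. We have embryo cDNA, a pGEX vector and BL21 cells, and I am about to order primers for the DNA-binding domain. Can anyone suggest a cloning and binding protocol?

Order primers for the entire coding sequence. The eleven zinc fingers alone can leave genuine sites unshifted, so you could discard good candidates. Flanking residues may help binding, or the fragment may fold poorly; the cause is unsettled.

E. coli can make enough active, full-length GST-CTCF for this job. Check for an intact fusion, whose calculated mass is near 120 kDa, and try cooler induction if it degrades.

Start with 0.2 µg protein per probe in PBS, pH 7.4, containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). After 15 minutes at room temperature, run a 3.5% native polyacrylamide gel in TAE for three hours at 4°C and 12 V/cm.

Include GST alone, unrelated DNA and a known site. Reject one of your nine only if it stays unshifted throughout a full-length titration that shifts the known site. Should you also make the short construct, treat its negatives as inconclusive. Whether the positives are occupied in embryos needs a separate test.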